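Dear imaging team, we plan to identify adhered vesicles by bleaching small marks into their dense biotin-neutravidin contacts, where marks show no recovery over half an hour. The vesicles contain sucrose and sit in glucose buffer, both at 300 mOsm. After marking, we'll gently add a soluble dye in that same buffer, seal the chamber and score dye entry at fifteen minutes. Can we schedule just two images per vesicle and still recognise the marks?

We checked whether the marks must survive a force missing from the recovery test, since quiet conditions can hide what a system does when pushed. Some mutants of the channel PIEZO1, for example, ignore a drug at rest but respond to it during stretch. For your bonds, the force would come from a hyperosmotic shock. The resulting blisters stretch them and move them aside intact, leaving dark holes that could be confused with marks.

Your addition leaves osmolarity unchanged, however, and sealing prevents evaporation. Nothing drives water into the contact, so the bonds experience just the thermal motion that bleaching already tests. Go ahead with two images, one after marking and one at fifteen minutes.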